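Whatever a control does in common with the treatment disappears when we subtract one from the other. Consider pharmacologists who give rats vancomycin by mouth to disturb gut bacteria, and inject other rats to capture only its effects elsewhere. Repeated injections also lower blood metabolites linked to those bacteria, possibly because some drug reaches the gut in bile. Subtraction can then shortchange the microbes.

Notice that the comparison was designed as all against nothing, and may really be more against less.

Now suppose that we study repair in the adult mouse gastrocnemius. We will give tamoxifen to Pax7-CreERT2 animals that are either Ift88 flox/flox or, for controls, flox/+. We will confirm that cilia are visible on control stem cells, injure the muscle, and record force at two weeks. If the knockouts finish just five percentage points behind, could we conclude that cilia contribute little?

Match up the groups. Deleting both alleles corresponds to oral dosing, and deleting one to the injection that we trusted to leave the target alone. Whether one copy is enough is a fact about the particular gene. For Ift88 in adult muscle stem cells, losing one can reduce both ciliation and regeneration. Our five points would measure only the step from partial to complete loss, and we might dismiss a substantial contribution. Seeing cilia offers no reassurance, since a partly depleted population still has some.

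Nor can we correct the figure afterward, because the heterozygote deficit is too poorly known. We need tamoxifen-treated, Cre-positive +/+ littermates as the baseline, with heterozygotes analyzed apart. Then we stain about 20 uninjured fibers per mouse, from at least four mice per genotype, for PAX7, the ciliary base marker FOP and detyrosinated tubulin. We count a cilium only where the shaft stains, and compare percentages mouse by mouse.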